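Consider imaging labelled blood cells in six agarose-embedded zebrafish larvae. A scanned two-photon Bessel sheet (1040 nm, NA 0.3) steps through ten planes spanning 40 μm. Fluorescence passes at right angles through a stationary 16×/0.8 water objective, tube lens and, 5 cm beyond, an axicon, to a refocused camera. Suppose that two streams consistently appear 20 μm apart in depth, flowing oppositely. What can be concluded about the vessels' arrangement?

The first question is where the depth coordinate comes from. The axicon extends the detection focus so that all ten planes remain usable without moving the objective. Depth is assigned by the position of the excitation sheet, in steps of about 4.4 μm, so the streams lie four or five steps apart.

The axicon does introduce rings and some aberration, which reduce contrast and spread light sideways. This blur need not cancel between streams, because it can vary along the extended focus. However, it cannot move fluorescence into a frame recorded while the sheet was elsewhere. It could distort apparent vessel widths, but has little influence on the separation of their centres in depth.

Bessel side lobes could excite cells outside the nominal plane. At this wavelength and aperture, the central lobe is roughly 2.5 μm across between its zeros, and two-photon excitation strongly suppresses the outer rings. Producing a second stream would require a strong, isolated lobe 20 μm away, which is implausible. Such a ghost would also copy the original cells and their direction, whereas these streams flow oppositely.

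Finally, sheet displacement calibrated in water or agarose is being applied to tissue with a slightly higher refractive index. A shared offset cancels in the separation, but unequal deflection of the sheet at the two depths does not. In a small, nearly transparent larva, that residual is likely to be roughly a micrometre or two, far short of 20 μm.

The supported conclusion is that there are two distinct vessel segments, with centres about 20 μm apart along the detection axis, carrying blood in opposite directions. The separation is good to within a few micrometres. An artery and vein pair or two limbs of a loop would both fit, and distinguishing them requires anatomical position, pulsatility or tracing their connections.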